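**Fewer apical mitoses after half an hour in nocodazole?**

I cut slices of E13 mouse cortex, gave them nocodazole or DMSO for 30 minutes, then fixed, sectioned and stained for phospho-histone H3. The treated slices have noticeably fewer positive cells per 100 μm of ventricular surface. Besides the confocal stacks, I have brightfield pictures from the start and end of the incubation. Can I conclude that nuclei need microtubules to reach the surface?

**Best answer**

Check your denominator first. Without microtubules, progenitors become shorter and wider, so the wall thins and its apical surface lengthens. Expect roughly 1.2–1.3-fold, enough to remove about 20% of your density with no change in mitotic number. Results differ between labs, so get the factor from your own pictures.

1. Trace the curved apical edge between the same landmarks at both times.
2. Calculate s = (treated after/before length) / (DMSO after/before length).
3. For each treated slice, calculate **corrected density = s × 100 × count / traced length in μm**.
4. Compare that with DMSO, including the uncertainty in s, and report the raw density and s alongside it.

Confirm spreading with ZO-1 outlines viewed en face. If the surface expanded equally in both directions, sections of fixed thickness need s², which could turn your decrease into an increase.

A deficit that survives correction is compatible with impaired apical migration. Nocodazole can also delay mitotic exit, though, so you would need live tracking to say how many nuclei failed to arrive.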